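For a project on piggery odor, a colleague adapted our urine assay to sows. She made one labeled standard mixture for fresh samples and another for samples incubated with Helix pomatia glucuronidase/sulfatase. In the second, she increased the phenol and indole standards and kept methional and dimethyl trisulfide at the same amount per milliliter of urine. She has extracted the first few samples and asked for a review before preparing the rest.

Measure how much the treatment raises each odorant in sow urine, including both sulfur compounds, and set the spikes from those measurements. Her mixture assumes that compounds without a conjugation site stay level. In human urine, methional can rise around tenfold and dimethyl trisulfide around fifteenfold, enough to overshoot the calibration. Those figures have limited support even in people, so for pigs they are only starting guesses.

1. Choose urine from several individual sows, since a pool would hide the spread between animals.

2. Calculate fresh spikes as expected concentration × urine volume. For digests, also multiply by the expected rise. Begin near 10 for methional, 15 for the trisulfide, 3 for skatole and 600 for indole and guaiacol. If fresh trisulfide were 0.5 ng/mL, a digest of 10 mL would need about 75 ng of standard instead of 5 ng.

3. Take about 50 mL for fresh analysis. Incubate another 10 mL with 10 mL of pH 5 acetate buffer and 0.2 mL of enzyme, at least 100,000 units/mL, for 15 hours at 37 °C.

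4. Add the appropriate mixture to each portion, waiting until incubation ends for the digests. Stir with dichloromethane for 30 minutes and isolate by solvent-assisted flavor evaporation.

5. Calibrate from 1:5 to 5:1 analyte to standard. Recheck peak purity in the digests, where new components can hide trace odorants.

6. Adjust spikes toward 1:1 and repeat out-of-range samples. Use the resulting treated-to-fresh concentration ratios to design the main batch, reserving urine for reruns.

7. Investigate surprising increases with urine incubated without enzyme, enzyme in buffered water, and a digest containing azide to suppress bacteria.

Her report should call the additional sulfur odorants material released or formed by treatment. An increase alone does not show that they were excreted as glucuronides.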